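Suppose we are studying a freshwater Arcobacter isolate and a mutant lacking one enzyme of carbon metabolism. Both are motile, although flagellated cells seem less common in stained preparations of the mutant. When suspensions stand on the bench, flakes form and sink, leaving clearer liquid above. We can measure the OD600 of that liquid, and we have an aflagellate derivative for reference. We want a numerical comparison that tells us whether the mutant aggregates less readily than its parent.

Begin with what the photometer sees. OD roughly tracks the cells still suspended, so the percentage that has settled is A = 100 × (OD at the start − OD at time t) / OD at the start.

As a simple illustration, let cells leave suspension with rate constant k. Then A = 100 × (1 − exp(−kt)). If the parent's constant is p and the mutant's is m, their gap is 100 × (exp(−mt) − exp(−pt)).

When both pt and mt are large, this gap approaches zero even though the rates differ. A control with k near zero still stays cloudy, so convincing controls cannot guarantee that a partial defect is detectable.

Crucially, both rates depend on the liquid, which affects whether colliding cells stick. Changing it can therefore decide whether any gap appears. For Campylobacter jejuni, the usual PBS and unsupplemented Mueller-Hinton (MH) broth can miss a partial defect that MH with 0.002% Tween-20 reveals at 24 hours. Weakened adhesion is a plausible but untested explanation, and the recipe's usefulness in Arcobacter must be checked directly. The procedure follows from this reasoning.

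1. Vary the liquid first. Suspend fresh plate growth of the parent, the aflagellate control and ideally three independent mutant clones in each of the three media.
2. Equalise density at OD600 1.0 in triplicate 5 mL glass tubes. Adding 10 µL of 1% Tween-20 gives 0.002%.
3. Obtain the starting value by removing the top 1 mL and reading it against the same medium.
4. Keep the remainder motionless in air at room temperature. Sample the top 1 mL at 24 and 48 hours and compute A.
5. Give priority to 24 hours, because late values converge. If both strains have already cleared, read separate tubes earlier.
6. Fix the conditions, repeat with new cultures, and disclose all media tested.

Finally, A measures settling and only indirectly reflects flagella. Whatever its value, check it against complementation, electron microscope counts and swimming in 0.4% MH agar.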